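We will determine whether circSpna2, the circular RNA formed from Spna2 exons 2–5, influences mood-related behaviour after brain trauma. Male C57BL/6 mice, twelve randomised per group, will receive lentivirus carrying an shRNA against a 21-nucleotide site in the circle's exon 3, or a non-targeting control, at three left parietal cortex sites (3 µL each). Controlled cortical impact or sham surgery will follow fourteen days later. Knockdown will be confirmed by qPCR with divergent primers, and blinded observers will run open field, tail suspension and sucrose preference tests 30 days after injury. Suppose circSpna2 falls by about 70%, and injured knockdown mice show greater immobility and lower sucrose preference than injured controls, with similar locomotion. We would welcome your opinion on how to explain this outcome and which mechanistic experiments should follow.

Let's draw the circle beside the linear Spna2 mRNA and mark the shRNA site. Exon 3 is in both, and only the junction joining exon 5 to exon 2 is unique to the circle. Our knockdown mice therefore differ from controls in having two RNAs targeted. The non-targeting shRNA cancels surgery and viral exposure, but not host transcript loss, and divergent primers cannot see that loss.

Could it be small enough to ignore? An shRNA that removes 70% of the circle will probably deplete the cytoplasmic mRNA substantially too. That mRNA encodes αII-spectrin, which supports axons and synapses, so losing it could readily worsen recovery and behaviour. Normal locomotion argues against gross motor impairment, but doesn't tell us which RNA matters.

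We would conclude that targeting Spna2 exon 3 worsens depression-like behaviour after injury, without yet attributing that to circSpna2. First we should measure linear mRNA, using primers outside exons 2–5, and αII-spectrin protein, including in shams, since injury itself cleaves spectrin. Then we should repeat with two junction-spanning shRNAs verified to spare the mRNA, and rescue with a resistant circle. Searches for binding partners and pathways should wait until the phenotype follows the circle.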